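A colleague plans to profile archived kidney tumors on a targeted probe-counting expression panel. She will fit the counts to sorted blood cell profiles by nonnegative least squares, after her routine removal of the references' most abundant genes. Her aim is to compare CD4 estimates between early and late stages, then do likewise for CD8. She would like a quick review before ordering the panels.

Her gene filter looks only at the references. A transcript that is extreme only in tumors will pass through, and squared error can give it enormous influence. Such genes probably explain the opposing CD4 and CD8 estimates seen when TCGA thyroid carcinoma or uterine carcinosarcoma RNA-seq is fitted to microarray references. Her cancer and platform differ, so this is grounds for a check.

Before comparing stages, she should correlate the two estimates across tumors. A Pearson's r above -0.3 means she keeps her fit, though it does not guarantee accuracy. Otherwise, she can try listing every tumor's most abundant remaining signature gene, striking all listed genes from tumors and references alike, and refitting in rounds until r clears -0.3.

This is a practical procedure with no demonstrated gain in accuracy, and reaching its own stopping point is no evidence of success. A small panel could also run out of subset markers. She should inspect what remains and compare any pruned estimates with CD4 and CD8 staining before relying on them. I recommend approving the plan with the correlation check added.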